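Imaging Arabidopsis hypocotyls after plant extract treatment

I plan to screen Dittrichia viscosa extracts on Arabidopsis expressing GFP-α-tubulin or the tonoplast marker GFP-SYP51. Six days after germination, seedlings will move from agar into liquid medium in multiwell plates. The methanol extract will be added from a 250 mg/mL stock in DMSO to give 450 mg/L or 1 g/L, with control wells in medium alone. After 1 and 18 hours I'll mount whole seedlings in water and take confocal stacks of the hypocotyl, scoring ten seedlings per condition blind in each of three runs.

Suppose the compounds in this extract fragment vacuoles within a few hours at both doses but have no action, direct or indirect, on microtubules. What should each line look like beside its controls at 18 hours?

The extract brings DMSO into the wells that your controls lack, and enough DMSO can disturb both microtubules and membranes. However, your dilutions give only 0.18% and 0.4%, whereas obvious disruption generally takes roughly a percent or more. Matching the controls at 0.4% is sensible, but the solvent is unlikely to change either picture.

From the well, the compounds could stick to plastic, precipitate or be metabolised, but your premise means that enough reaches the cells, and the bath keeps supplying them. Mounting in water then removes that supply and lowers the external osmolarity, which could encourage vacuoles to fuse again. That would have to undo hours of fragmentation within minutes in an intact, cuticle-covered hypocotyl, so prompt imaging should preserve the effect. Both markers stay in the living cells through the transfer, and SYP51 stays anchored in the tonoplast as it divides.

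At 18 hours, expect GFP-SYP51 to outline multiple smaller vacuolar compartments at both doses, beside controls with one large central vacuole and a smooth tonoplast near the cell edge. GFP-α-tubulin should look like its controls, with intact cortical arrays of similar density and the same mix of transverse, oblique and longitudinal orientations.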